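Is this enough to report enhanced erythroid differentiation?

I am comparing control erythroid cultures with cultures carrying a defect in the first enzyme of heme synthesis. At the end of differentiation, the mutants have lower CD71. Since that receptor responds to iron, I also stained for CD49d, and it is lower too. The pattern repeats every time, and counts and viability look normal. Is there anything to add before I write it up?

You need cytospins before you claim either direction. Heme-deficient, iron-loaded erythroblasts can lose both markers while remaining less mature than controls. CD49d is not a classical iron-regulated protein, but the same perturbation can still move it, so it gives no independent confirmation. Repeats would reproduce that bias, and healthy counts would not reveal it.

Stain with May-Grünwald-Giemsa, have someone code the slides, and count proerythroblasts and basophilic, polychromatic and orthochromatic forms. Judge mainly by size and chromatin condensation, because poor hemoglobinization changes the color. Base your conclusion on these counts.

Next, assess iron with Prussian blue and a labile iron probe, and differentiate the mutants with 1 mM 5-aminolevulinic acid. If heme and late forms increase while ring sideroblasts decrease, that supports a maturation defect caused by heme shortage.

For each downstream assay, include an earlier control harvest that looks no more mature than the mutants. Sorting by these markers could mismatch the stages.

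The reversal rests on limited evidence from one cell line, so report impairment only if your slides show it, and disclose any conflict with flow.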